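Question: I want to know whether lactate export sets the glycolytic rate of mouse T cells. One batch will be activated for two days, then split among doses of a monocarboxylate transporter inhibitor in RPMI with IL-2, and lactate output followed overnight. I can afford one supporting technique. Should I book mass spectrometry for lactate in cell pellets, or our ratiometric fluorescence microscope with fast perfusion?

Best answer: Many would worry about unequal activation, but splitting one activated batch gives every group the same start. The harder problem is that you are obstructing the removal of a product and asking whether removal controls production. A backlog forms either way. It may force the original flow through the remaining exits, or it may inhibit the source, so finding it decides little.

Your pellets could therefore be rich in lactate whether or not glycolysis has slowed. If output falls too, you would be tempted to blame export, although a small drug-induced drop in intracellular pH could give the same picture.

How cells respond to the backlog has to be measured, and labs report mixed results. Pancreatic cancer lines can largely overcome partial inhibition, whereas added lactate can cut the acidification rate of mouse T cells to about a fifth. I would suspect poorer compensation in yours, and check with added L-lactate at matched pH.

Book the microscope. Use calibrated cSNARF1 to read intracellular pH at every dose, favouring doses that leave it unchanged. Then load cells with 30 mM lactate for five minutes and switch rapidly to lactate-free solution, with drug in both. The initial rate of pH rise times separately measured intrinsic buffering capacity gives efflux, and dividing by internal [H⁺] × [lactate] gives permeability. Plot sustained output against that. A flat relation indicates compensation, while a proportional fall at steady intracellular pH supports export limitation.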